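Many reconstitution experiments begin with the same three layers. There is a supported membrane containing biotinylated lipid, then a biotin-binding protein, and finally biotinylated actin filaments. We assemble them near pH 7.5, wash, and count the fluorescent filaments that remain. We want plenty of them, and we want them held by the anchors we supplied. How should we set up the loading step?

Pick the salt that helps actin reach your linker. You might expect high salt to remove stray sticking while sparing biotin capture, but with avidin you can lose nearly everything, because its positive charge is what recruits negative actin. Give avidin 50 mM KCl. Give native streptavidin 0.5–1 M, since its negative charge needs screening. With neutravidin, use either. Then ask separately whether biotin is responsible: unbiotinylated filaments should wash away. If many stay, choose neutravidin. The evidence here is mostly qualitative, so compare low and high salt in your own chambers.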